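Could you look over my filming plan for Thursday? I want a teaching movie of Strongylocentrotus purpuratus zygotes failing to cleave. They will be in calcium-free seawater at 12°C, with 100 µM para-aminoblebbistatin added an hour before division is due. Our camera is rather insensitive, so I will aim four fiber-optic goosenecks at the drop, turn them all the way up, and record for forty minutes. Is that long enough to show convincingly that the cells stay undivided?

Change the lighting first. Despite the drug's reputation for photostability, 5–7 minutes under such lamps can release the block, so you could end up filming division.

Keep the culture under foil and assemble your movie from stills. At each time point, withdraw 200–300 µL, photograph it quickly in dim transmitted light, and discard it. Follow timing in solvent-treated siblings.

The safe light dose is unknown, so test several viewing times beforehand against treated embryos kept dark at the same temperature. Save the goosenecks for deliberately filming recovery.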